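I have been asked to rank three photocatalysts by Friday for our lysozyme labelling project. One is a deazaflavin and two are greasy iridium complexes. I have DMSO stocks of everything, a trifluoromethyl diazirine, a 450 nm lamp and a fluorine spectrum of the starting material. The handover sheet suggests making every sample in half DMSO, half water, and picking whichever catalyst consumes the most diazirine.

That solvent is there for the iridium, but what does it do to deazaflavin? Excited deazaflavin turns DMSO into dimethyl sulfone and breaks down sooner for it. I could reject a good catalyst over conditions the lysozyme will never see.

So deazaflavin goes into phosphate-buffered saline, pH 7.4, at 10 µM with 100 µM diazirine and just the 2% DMSO from my stocks. The iridium complexes stay in half DMSO. If there is instrument time, I'll swap the media too, since the size of the penalty is only loosely known.

Each sealed vial gets 10 minutes of argon, then 1, 2, 5 or 15 minutes of light. Afterwards I'll add 100 µM 4-(trifluoromethyl)benzoic acid and divide the diazirine's fluorine integral by the standard's to get R. With R₀ from an unlit vial, percentage conversion is 100 × (1 − R/R₀).

If a curve flattens early, I'll check for lost catalyst absorbance and a sulfone proton signal near 3.1 ppm. My final recommendation will rest on labelling lysozyme in aerated buffer.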